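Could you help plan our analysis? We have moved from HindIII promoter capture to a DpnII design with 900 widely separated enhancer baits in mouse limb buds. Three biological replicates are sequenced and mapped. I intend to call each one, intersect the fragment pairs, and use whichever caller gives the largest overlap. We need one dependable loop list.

That intersection would discard many real loops, because sparse libraries often place one contact on different fragments. It would also favor GOTHiC, with exact agreement near half against under a tenth for ChiCMaxima, although GOTHiC's calls can overlap active chromatin less often. Here is my plan.

1. Drop trans and bait-to-bait contacts.
2. Run ChiCMaxima per replicate within 1.5 Mb of each bait, with loess span 0.05. Try windows of 20 and 50 covered fragments, as this setting matters most.
3. Plot distances from each call to its nearest same-bait counterpart in each other replicate. Set your tolerance from that plot. Even with DpnII, 20 kb is a sensible start.
4. Keep calls supported within that distance in all three libraries. Give exact and tolerant rates, specifying denominators.
5. Evaluate CHiCAGO under identical matching rules, because labs disagree about which reproduces better. If you choose it, run the replicates jointly for your final list.

Check that tolerant matching preserves CTCF and H3K27ac enrichment. Treat the resulting other ends as regions, since they cannot resolve single regulatory elements.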